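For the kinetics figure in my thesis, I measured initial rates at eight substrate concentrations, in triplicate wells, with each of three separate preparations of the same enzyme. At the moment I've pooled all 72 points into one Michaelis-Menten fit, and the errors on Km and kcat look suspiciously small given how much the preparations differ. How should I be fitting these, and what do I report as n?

Fit each preparation separately and report n = 3 independent enzyme preparations. Your suspicion is right: the pooled fit treats all 72 points as independent, although wells from one preparation share its concentration error and active fraction, so the uncertainty comes out too small.

- Convert rates to v/[E] using each preparation's own enzyme concentration.
- Average the triplicates and fit the eight means by nonlinear regression. Unweighted fitting is fine if scatter is similar throughout, while relative weighting is better if it grows with the rate.
- Calculate Km, kcat and kcat/Km for each preparation, then report the mean and standard deviation of each across the three.

If you want 95% confidence intervals, use the mean plus or minus 4.30 standard errors, since you have only two degrees of freedom. When preparations differ severalfold, do this on the logarithms and back-transform to a geometric mean and interval. A nonlinear mixed-effects model is an alternative with more preparations, but gains you little with three.

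Look at how the fits differ, too. If kcat varies while Km holds steady, the likely cause is protein quantification or active fraction, so recheck the concentrations. If Km also moves, check for differences in pH, temperature or substrate stock between runs, and that your highest concentration reaches roughly five times Km. Without saturation, the two parameters are poorly determined and kcat/Km may be all you can report reliably.

For the figure, show each preparation's means and fitted curve in its own color, and list the individual parameters in an appendix. The legend could read: "Points are means of three technical replicates, and curves are Michaelis-Menten fits to each preparation. Parameters are mean ± SD from three independent enzyme preparations (n = 3)."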